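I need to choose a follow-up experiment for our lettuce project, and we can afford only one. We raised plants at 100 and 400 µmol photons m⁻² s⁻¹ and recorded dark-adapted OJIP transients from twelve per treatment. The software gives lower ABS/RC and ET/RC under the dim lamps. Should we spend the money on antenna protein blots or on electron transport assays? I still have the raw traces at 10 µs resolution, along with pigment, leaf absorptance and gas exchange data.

Check that both differences survive a connectivity correction before paying to explain either. The standard calculation treats photosystem II units as independent. When closed centres pass excitation to open neighbours, fluorescence starts rising more slowly and every flux per centre comes out too low. If your dim-grown lettuce is better connected, that alone could produce both findings.

1. Extract F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the maximum Fm. Keep F50 as the origin, since the constants depend on it.

2. Rebuild the standard values from φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50). These give TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

3. Work out the curvature C and connectivity p for every trace.
   - W = (F100 − F50)/(FJ − F50)
   - WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   - C = (WE − W)/[VJ × W × (1 − WE)]
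   - p = C/(C + VJ)

4. Look at any trace with negative or extreme C, because small errors in the early readings move it considerably.

5. Multiply each trace's four fluxes by its own 1 + C. Compare p and both sets of fluxes between treatments, and report them together.

Then choose the experiment. An absorption difference that holds in both versions favours the blots, while an electron transport difference that holds favours the assays. If both hold, follow the one your other measurements support better. A difference that disappears is a poor basis for spending, and one that reverses changes the hypothesis you would be testing. Describe either outcome as dependent on the connectivity model.

The correction has been examined in few species, and the origin of the curvature is disputed. Before ordering anything, see which version agrees with your chlorophyll contents and CO₂ gain per absorbed photon.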